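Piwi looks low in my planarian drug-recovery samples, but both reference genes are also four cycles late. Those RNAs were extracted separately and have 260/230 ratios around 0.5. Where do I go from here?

Don't trust the piwi drop yet. Four cycles means roughly 16-fold less reference signal, and those ratios suggest guanidine or phenol carryover, which can inhibit reactions or inflate RNA readings.

- Run the cDNA neat and diluted tenfold alongside a good sample. Expect a 3.3-cycle shift; a smaller one indicates PCR inhibition. A normal shift leaves poor reverse transcription, low input or degradation.
- Clean the RNA on a column, or ethanol precipitate with two 75% ethanol washes.
- Quantify by Qubit, check integrity and remake all cDNA together from equal inputs. Planarian 28S normally splits on denaturation, so one main band is fine.

If the references realign and piwi stays low, the drop is probably real. If they remain late or the RNA is degraded, extract fresh control and treated animals together.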